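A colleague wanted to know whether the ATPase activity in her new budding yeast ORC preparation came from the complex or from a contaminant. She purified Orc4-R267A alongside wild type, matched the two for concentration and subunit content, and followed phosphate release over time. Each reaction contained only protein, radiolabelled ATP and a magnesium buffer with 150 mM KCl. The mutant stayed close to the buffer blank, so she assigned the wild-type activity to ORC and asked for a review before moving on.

Her reading is sound. R267A becomes misleading when an experiment assumes that it occupies origins normally. In gel shifts with around 150 mM KCl and plenty of competitor DNA, ATP fails to stimulate its binding, and that weakness can be mistaken for a need for hydrolysis. Such a question calls for wild-type ORC with ATPγS.

Although her salt concentration is the same, her tubes contain no DNA. Origin affinity cannot affect the phosphate released, and she relies only on the mutant's inability to hydrolyse ATP. A contaminating enzyme carried through the same purification would be expected to appear in both preparations, which makes the mutant a suitable negative control. Substituting ATPγS would not help, because it could suppress a contaminant as well.

She should finish the calculation in the ordinary way. She can subtract the blank at each time point, fit the linear part of each time course, and divide the slope by the amount of ORC to obtain turnover per complex. The wild-type rate can then be reported with the mutant rate beside it.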